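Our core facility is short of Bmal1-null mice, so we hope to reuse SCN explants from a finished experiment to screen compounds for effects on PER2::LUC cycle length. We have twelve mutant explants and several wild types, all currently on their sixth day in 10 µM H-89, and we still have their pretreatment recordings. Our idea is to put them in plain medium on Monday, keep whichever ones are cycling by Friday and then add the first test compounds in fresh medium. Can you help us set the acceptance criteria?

The natural first move is to change the medium once and select the explants that cycle, but here that would probably discard most of your usable mutants. Bmal1-null SCN held for days in H-89 tends to remain arrhythmic until it receives a second change. Prompt recovery in the wild types cannot vouch for the mutants, and neither can the drug's reversibility. Dosing silent explants on Friday would also mislead you, because the fresh medium could restart them and a test compound would get the credit.

Qualify the tissue this way before screening.

1. From the old recordings, ideally about a week long, list each explant's intervals between peaks.
2. On Monday, set each insert in a new dish with 1.2 mL of warm medium containing 0.1 mM luciferin and no drug. Record the sealed dishes at 36 °C.
3. Allow three to seven days, covering several of the slowest pretreatment cycles. Reject nothing yet.
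4. Repeat the transfer, still without any compounds, and follow the signal for at least a week. Do not rely on additional Monday rinses as a shortcut, since that is untested.
5. Handle wild types and any vehicle-treated explants alike. If you can spare a few mutants, give them fresh H-89 at both transfers to reveal any effect of handling alone.
6. Remove baseline drift and accept explants with recurring peaks spaced much as before. Uneven cycles of roughly 18 hours are normal for this genotype. One surge after feeding does not qualify.
7. Log the share recovering after each transfer, and only then test the remainder for viability or retire them.

Support for the second change is limited, and the ideal spacing has not been worked out. Suitability for reuse also needs checking, so take the final week as each explant's new baseline and include vehicle controls in the screen.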